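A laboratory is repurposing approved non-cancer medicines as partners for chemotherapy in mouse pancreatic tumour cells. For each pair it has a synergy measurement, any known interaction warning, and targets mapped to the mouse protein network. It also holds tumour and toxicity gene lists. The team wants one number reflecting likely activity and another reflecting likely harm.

Each pair enters the data as a union of targets. Adding targets can only shorten or preserve a gene's distance to its nearest target, and hubs are near most genes. Shortest-path scores can therefore reflect general reach. This is a plausible, untested reason why synergistic anticancer pairs without warnings tend to lie closer than antagonistic, flagged pairs to both disease and toxicity genes. Closeness cannot be taken as harm.

To measure preference, imagine a signal that moves to a neighbour half the time and otherwise returns to a randomly chosen target. Its steady state satisfies p = 0.5Wp + 0.5p₀, with W the normalized adjacency matrix and p₀ uniform over targets. Solve by iteration on STRING edges above 400.

Targets rank highly automatically, so remove them. The flat tail carries little signal, so cut the sorted curve at its elbow. Positive-tailed preranked enrichment then asks which sets of 5–500 genes crowd the top.

Tumour enrichment suggests activity, while general toxicity and liver enrichment suggest harm. Cardiotoxicity and neurotoxicity can stay reversed. Transfer to mice and repurposed medicines is uncertain, so verify each direction using labelled pairs.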